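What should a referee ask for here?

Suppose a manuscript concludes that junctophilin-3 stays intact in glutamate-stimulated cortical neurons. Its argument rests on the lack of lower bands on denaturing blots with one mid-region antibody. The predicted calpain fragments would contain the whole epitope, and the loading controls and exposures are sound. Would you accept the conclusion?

Not yet. With purified junctophilin-2, an antibody can barely register fragments that carry its epitope and are plainly there by Coomassie. That need not apply to junctophilin-3 in neurons, but the authors should check.

Request a stain and blot of the same partial digest of purified junctophilin-3, comparing fragment-to-intact ratios after dividing stain intensities by mass. They should also spike that digest into denatured lysate, and try another antibody if fragments scarcely show. Recommend revision, restricting the claim meanwhile to how the full-length band compares across treatments.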